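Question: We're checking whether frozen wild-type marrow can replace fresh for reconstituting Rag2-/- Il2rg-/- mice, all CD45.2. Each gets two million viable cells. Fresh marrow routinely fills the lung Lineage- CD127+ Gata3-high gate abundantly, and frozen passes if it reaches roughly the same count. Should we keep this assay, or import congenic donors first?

Best answer: Death on thawing is the usual concern, but you're dosing by viable cells.

You are also crediting unlabelled cells to a graft, which misleads when the recipient's own contribution is big enough to change the verdict. These hosts can retain a few Gata3-high lung cells, enough to disguise a complete developmental block. Labs differ on this, so anyone interpreting a sparse population should check their own untransplanted mice and require ST2 and CD25, which those cells lack.

Your pass mark, however, is abundant reconstitution. A small residue can't lift a failed graft to that level, and it barely changes a successful one. Keep your assay, process both groups together, and compare absolute counts per lung.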